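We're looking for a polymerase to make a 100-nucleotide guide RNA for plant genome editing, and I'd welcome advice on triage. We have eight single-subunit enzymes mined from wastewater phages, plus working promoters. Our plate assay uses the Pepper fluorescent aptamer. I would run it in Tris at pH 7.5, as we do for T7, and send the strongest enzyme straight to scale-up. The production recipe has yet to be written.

I would put a second pH into the screen and a gel before scale-up.

With a short Broccoli reporter, some mined relatives of T7 and SP6 fluoresce roughly two to six times as strongly at pH 6.5 as at 7.5. A single standard condition sells those enzymes short, and going down only to 7 recovers little of the difference. Pepper may respond differently, so add the Broccoli assay: a 240-nucleotide transcript, 10 µM DFHBI-1T, 4 hours at 37 °C.

Run all eight and a T7 reference at both 6.5 and 7.5. Replace Tris, which buffers poorly below 7, with something that holds both values. Advance candidates on whichever of their two readings is higher.

Extra fluorescence isn't established to mean extra RNA, so test the finalists on the guide template itself. Set up parallel reactions at measured pH 6.5 and 7.5 in one buffer, trying Bis-Tris propane first and adjusting as needed. Load equal reaction volumes on a denaturing gel, and write your recipe around the enzyme and pH that deliver the most full-length guide.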